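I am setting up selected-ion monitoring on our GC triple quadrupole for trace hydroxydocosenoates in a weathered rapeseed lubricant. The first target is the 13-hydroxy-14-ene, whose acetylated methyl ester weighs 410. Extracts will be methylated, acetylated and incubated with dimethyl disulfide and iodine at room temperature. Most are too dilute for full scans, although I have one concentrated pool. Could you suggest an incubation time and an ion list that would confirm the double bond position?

Build the list around allylic mono(methylthio) products. Your acetate will mostly swap its acetoxy group for methylthio and stay unsaturated. If you monitor only the conventional adduct at 504, a sample containing your target could look blank.

Allow four days, because little happens in one. Even then, expect thioethers to outweigh tris(methylthio) compounds by more than two to one.

Give priority to m/z 398, 185 and 299. The first is the thioether molecular ion, 12 below your ester. The others follow from adding 86 to the masses of the groups flanking carbons 13 to 15, which are 99 and 213. You need both fragments, since sulfur can occupy either end of that unit.

Add 492, 159 and 273 as secondary channels. These represent the tris compounds, 94 above the thioethers, and their fragments at 60 plus each flanking mass. Allow for several stereoisomer peaks.

Set retention windows from full scans of the pool. Compare spectra through the thioether peak and record it as a mixture if unresolved. Include any small, earlier peak with the same spectrum, which probably represents cis isomers.

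If you can isolate enough thioether, take a proton spectrum in CDCl3. The alkene protons belong near 5.17 and 5.40 ppm with a 15 Hz coupling, the proton beside sulfur near 2.99, and the S-methyl near 1.97.

Your channels cannot distinguish the target from the 15-hydroxy-13-ene. Therefore, hydrogenate untreated pool over Adams' catalyst ahead of any hydrolysis, then acetylate and methylate. Alpha cleavage showing oxygen at carbon 13 places the alkene between carbons 14 and 15.

Should you leave the hydroxyl free, monitor the normal bis(methylthio) adduct, mass 462, after one day. Keep the thioether channels if acetonitrile/HCl hydrolysis follows, since it destroys that adduct.

Support for these proportions in longer chains is only qualitative, so check them on your pool, and again whenever time, temperature or iodine changes.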